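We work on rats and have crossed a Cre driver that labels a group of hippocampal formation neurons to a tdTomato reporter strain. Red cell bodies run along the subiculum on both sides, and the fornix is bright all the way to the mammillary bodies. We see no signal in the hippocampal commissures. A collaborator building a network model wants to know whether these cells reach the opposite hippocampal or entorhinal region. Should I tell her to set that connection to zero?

Best answer: Ask her to mark it as unknown for now. The fornix packs many axons together, so even modest expression makes it glow. A pathway made of thin, separate fibers could be entirely invisible in the same section. Looking at the target in your present material will not resolve this, because its own side supplies red axons too.

You need a much stronger label that starts on one side only.

1. Inject a strongly expressing Cre-dependent AAV into one subiculum, choosing green to contrast with the reporter. A starting recipe from mouse cortex is 200 nL of AAV2-CAG-Flex-ArchT-GFP, which labels membranes, with three to four weeks of expression. Check spread and axon filling in your first rats and adjust for the larger brain.
2. Include large injections, and list each rat's outcome beside the size of its labeled site. Give little weight to negatives from small sites.
3. Sample dorsal, intermediate and ventral levels in different animals, since their outputs may differ.
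4. Image serial sections through the commissures and the candidate targets. Begin with the region mirroring the injection, then continue through the neighboring fields and entorhinal cortex. Do this even if the midline is blank, as branches can be detectable when the crossing is not.
5. Make sure that green cell bodies express tdTomato and are confined to the intended layer of the injected subiculum. Otherwise, the axons could belong to other cells.
6. If you still find nothing, state which levels and injection sizes you tested. Back a firm zero with an independent technique, such as reconstructing single axons labeled with biotinylated dextran amine.

This caution rests on limited work in mouse cortex, and your rats may truly lack the connection. If you do find fibers, tell your collaborator that they establish a pathway but do not reveal what fraction of the neurons contribute.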